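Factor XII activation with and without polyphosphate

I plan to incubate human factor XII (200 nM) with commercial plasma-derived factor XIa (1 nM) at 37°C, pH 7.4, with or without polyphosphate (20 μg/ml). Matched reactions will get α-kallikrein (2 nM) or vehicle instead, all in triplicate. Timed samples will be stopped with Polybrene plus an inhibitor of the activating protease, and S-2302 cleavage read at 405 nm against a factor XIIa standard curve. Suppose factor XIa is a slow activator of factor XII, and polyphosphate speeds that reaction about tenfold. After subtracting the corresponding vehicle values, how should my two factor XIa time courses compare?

Each vehicle subtraction removes the factor XIIa already in your zymogen and the signal from autoactivation, which matters most when polyphosphate is present. What remains early in the reaction reflects the added protease.

Could that protease really be kallikrein? Factor XI and prekallikrein tend to copurify, so a trace in plasma-derived factor XIa is conceivable. However, you are adding only 1 nM enzyme. Even 1% contamination would supply roughly 10 pM kallikrein, giving about one two-hundredth of the initial rate in your 2 nM kallikrein reactions. To account for the signal at that level, kallikrein would have to be about a hundred times more efficient than factor XIa, and your matched reactions put a scale on that contribution. Nothing suggests an unusually impure preparation, and since factor XIa itself activates factor XII in your scenario, a trace of kallikrein should leave the comparison essentially intact.

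Compare the early, approximately linear portions, since the curves will bend as factor XII is consumed and the newly formed factor XIIa contributes to further activation. Without polyphosphate, factor XIIa should accumulate slowly, giving a shallow rise above zero. **With polyphosphate, the corrected curve should rise with an initial slope about ten times steeper**, reaching any given low level of factor XIIa in roughly a tenth of the time.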